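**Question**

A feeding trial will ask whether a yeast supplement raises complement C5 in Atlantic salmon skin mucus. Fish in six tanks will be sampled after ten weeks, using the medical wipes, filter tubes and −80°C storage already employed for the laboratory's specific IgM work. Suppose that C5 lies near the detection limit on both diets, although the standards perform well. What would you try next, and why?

**Model answer**

The samples encounter a porous solid that the standards never touch. Solids of high surface area can accumulate dissolved molecules through many weak interactions, and do so unequally. For example, the beads that anchor vesicles during RNA loading collect RNA on their own account, which obscures real differences between treatments.

Here the wipe probably collects C5, depleting the filtrate. If both groups fall to the assay's floor, a useful supplement could be dismissed.

Success with IgM does not validate an absorbent for another protein. Wipes preserve salmon specific IgM yet lose C5, whereas gauze loses IgM and appears to spare C5. Cotton loses both. I would spin matched 300 µL portions of scraped mucus through filters with wipe, gauze or no absorbent. If the wipe is responsible, its portion should contain less C5 than the control. I would resample with gauze if it recovers C5 consistently and lifts enough mucus without harming the skin.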